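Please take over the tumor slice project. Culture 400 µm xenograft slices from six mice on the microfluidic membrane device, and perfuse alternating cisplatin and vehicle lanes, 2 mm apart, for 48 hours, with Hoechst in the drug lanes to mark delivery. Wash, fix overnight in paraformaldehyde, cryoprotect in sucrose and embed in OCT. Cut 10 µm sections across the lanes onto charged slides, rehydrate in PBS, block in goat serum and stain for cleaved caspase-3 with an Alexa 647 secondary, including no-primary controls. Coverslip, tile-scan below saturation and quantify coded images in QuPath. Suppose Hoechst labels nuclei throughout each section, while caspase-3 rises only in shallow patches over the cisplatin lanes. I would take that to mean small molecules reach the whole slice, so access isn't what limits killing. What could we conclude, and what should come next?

The odd thing in this result is that Hoechst went into only the drug lanes, yet labels sections that also cross the vehicle lanes. We should expect stripes. Either the lanes did not stay separate in culture, or the dye moved afterward.

Let's travel with a Hoechst molecule. It enters the living slice and binds DNA in the first nuclei it meets, which greatly slows its advance. Over 48 hours it might get fairly deep, but even labeling across millimeters is harder to explain. Its binding is reversible, and paraformaldehyde does not reliably anchor it. It then spends many hours in fixative and sucrose, is frozen, and ends up in a 10 µm section under PBS, serum and antibody solutions. Now it can leave a bright nucleus, cross the liquid and bind anywhere. We may simply have counterstained our own section.

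A device leak is possible, but caspase staying over the cisplatin lanes argues against wholesale mixing. Poor antibody penetration cannot readily explain the shallow patches, because sectioning exposes every depth, and imaging below saturation rules out a clipped gradient. However, even genuine Hoechst penetration would not establish cisplatin penetration, since cisplatin reacts with proteins and thiols along its way. Shallow killing could therefore reflect limited exposure, or deeper cells that receive drug but are quiescent or slow to die.

I would conclude only that cisplatin probably triggers apoptosis near the delivery surface, with access still a possible limit. I am confident the Hoechst image cannot exclude that, and moderately sure the dye moved during processing. Next, we should make two checks using the existing blocks. First, image fresh sections dry, then again after the staining washes, to see whether stripes disappear, remembering that dye could also have spread before freezing. Second, stain sections adjacent to the caspase ones for cisplatin-DNA adducts, using vehicle lanes as the reference. Shallow adducts would implicate access, whereas comparable adducts in deep, surviving cells would point toward a different response.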